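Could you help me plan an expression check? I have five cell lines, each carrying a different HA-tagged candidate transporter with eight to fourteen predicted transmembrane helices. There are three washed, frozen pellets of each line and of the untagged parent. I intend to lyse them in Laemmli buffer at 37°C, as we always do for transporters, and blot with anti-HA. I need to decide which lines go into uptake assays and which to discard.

Add a room-temperature aliquot of every line to this first blot. Very hydrophobic proteins can aggregate when heated in SDS, and even 37°C can be enough to erase a weak band. Your present plan could lead you to discard a good line. Neither a normal loading control nor strong bands from the other four transporters would warn you, because temperature tolerance differs between proteins.

1. Resuspend one pellet per line and digest with DNase I before adding SDS. Unheated lysates otherwise stay too viscous to load well.
2. Add an equal volume of room-temperature 2× Laemmli buffer, for final concentrations of 2% SDS and 5% β-mercaptoethanol.
3. Split each lysate before any warming. Leave one half at room temperature and the other at 37°C for about 45 minutes. Treat the parent identically.
4. Load equal amounts of each pair side by side. If you have space for only one condition, choose room temperature.
5. Probe for HA and include a long exposure. For each protein, adopt the temperature giving the clearest band that the parent lacks.

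Specific bands may run about 20–25% below the predicted mass without being degraded. A band at twice the expected mass may be a dimer that survived the mild treatment. Heat a separate aliquot to 80–85°C to check: loss of the upper band while the monomer persists supports that reading.

Any line that has been negative only after warming should be recorded as unconfirmed and repeated at room temperature from a fresh pellet, since aggregation may be irreversible. If room temperature also fails, move on to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks.

The evidence for losses at 37°C is thin, and aggregation is the likely but unproven cause. Your paired lanes will show whether it matters for these proteins.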